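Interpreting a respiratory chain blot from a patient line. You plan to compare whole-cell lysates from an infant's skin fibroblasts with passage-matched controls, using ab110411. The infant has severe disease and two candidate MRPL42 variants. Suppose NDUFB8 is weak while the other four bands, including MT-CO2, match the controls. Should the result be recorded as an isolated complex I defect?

**Problem:** The cocktail gives this appearance in fibroblasts with partial MRPL42 loss even though complex IV is deficient too. MT-CO2, its sole complex IV marker, looks normal while enzyme activity, COX4 and many other subunits are low. This happens even in severe disease.

**Action:**

1. Probe the same lysates for nuclear-encoded COX4. Use a second membrane or another channel to separate it from nearby NDUFB8.
2. Keep both COX4 and MT-CO2 within the linear range.
3. Normalize to total protein. COX4 falls in these cells and cannot serve as a loading control.
4. Divide patient by control for each subunit. A reduced COX4 ratio with a normal MT-CO2 ratio exposes the overlooked loss.
5. Assay complex IV activity, because neither subunit demonstrates a working enzyme.

**Reporting:** The normal band is no evidence against the variants or for a mild defect. Record complex IV as unresolved while the tests are pending, and change the entry to combined deficiency if they confirm its involvement.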